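Can the way an organism is raised hide a response? Nematodes reared at 20°C form large stress granules in the gonad core after heat shock. Reared at 24°C, they seldom do, possibly because they have acclimated. The general point is that an identical challenge doesn't cancel differences established beforehand.

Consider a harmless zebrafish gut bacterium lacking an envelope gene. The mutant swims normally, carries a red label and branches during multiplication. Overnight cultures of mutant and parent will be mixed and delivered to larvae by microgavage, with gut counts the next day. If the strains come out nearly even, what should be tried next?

Only one kind of rearing would have been tested, and its effects may persist. The overnight culture corresponds to the warm incubator, and entry into the gut to the heat shock. If the branches vanish as growth ends, a useful gene could appear dispensable.

In infant mice, stationary-phase inocula can conceal a shape mutant's large colonization defect. In fish this is only a suspicion, so unlike the worm breeder, the investigator has no established best condition to adopt. Image both strains in both phases, using the inoculum medium. Then run an exponential pair beside a stationary pair at equal viable doses, correcting each output ratio by its plated input. If masking is responsible, the exponential arm should give the lower competitive index.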